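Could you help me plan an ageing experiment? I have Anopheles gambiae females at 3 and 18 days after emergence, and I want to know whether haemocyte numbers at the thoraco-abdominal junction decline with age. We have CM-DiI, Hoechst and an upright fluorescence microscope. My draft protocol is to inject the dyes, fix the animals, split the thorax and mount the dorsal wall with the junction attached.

These counts come from spotting bright cells against tissue that has stayed dim. Splitting the thorax removes that contrast, because damaged flight muscle incorporates CM-DiI and masks nearby haemocytes. You cannot assume fixation prevents this, so count both ages in uncut animals.

1. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the junction.
2. Keep the females alive at 27°C for 20 minutes, then anaesthetise them with cold.
3. Position each whole female dorsal side up, moving the wings clear and putting no pressure on the thorax.
4. Count straight away through the cuticle, using the same landmarks every time and confirming nuclei where you can.

Pigmentation and autofluorescence may change with age, so check visibility in both cohorts before interpreting a decline. Deep cells can also escape detection.

No established factor corrects dissected counts. To gauge the loss yourself, dissect some females you have already scored, recount the same area and subtract that number from each animal's intact count.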